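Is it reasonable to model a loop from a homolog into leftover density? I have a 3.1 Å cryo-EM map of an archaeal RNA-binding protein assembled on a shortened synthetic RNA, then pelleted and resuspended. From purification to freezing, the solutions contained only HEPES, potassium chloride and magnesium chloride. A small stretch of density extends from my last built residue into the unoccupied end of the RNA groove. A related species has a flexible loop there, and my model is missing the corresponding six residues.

Yes, go ahead and build the loop. Small densities in an emptied RNA groove call for a different first guess when a nucleotide was added at high concentration during assembly, since it may linger after pelleting and appear as an isolated blob. Your solutions never contained an added nucleotide, so there was none to carry over. The density also continues from your chain, which makes protein the natural candidate.

Align the two sequences and check the loop itself, because flexible regions often differ more than the core. Superpose the homolog using the flanking residues, substitute your own sequence, and extend the chain one residue at a time from the end you trust. Use any large side chains to confirm the register.

Next, run real-space refinement against one half-map and see whether the other supports the same path. Inspect the backbone angles and clashes, and stop building where the density fades, even if some of the six residues remain missing. You can then report that the loop occupies the groove in this shortened-RNA complex.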